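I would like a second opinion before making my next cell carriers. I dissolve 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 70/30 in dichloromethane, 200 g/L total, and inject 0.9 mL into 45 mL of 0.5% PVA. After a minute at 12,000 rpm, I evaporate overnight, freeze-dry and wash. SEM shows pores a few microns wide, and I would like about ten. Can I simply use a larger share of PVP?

Pore size in these particles peaks when the oil phase is about 2–2.5% of the bath volume. Trouble arises when someone stays below dichloromethane saturation, at around 1%, or pours in 3% or more, since either can leave only fine pores. Your 0.9 mL in 45 mL is 2%, and your pores are already the size expected for a 70/30 blend. So yes, go ahead and raise the PVP.

Move to 40/60 PLGA/PVP, which should bring the pores to roughly ten microns or more. At 200 g/L, that means 72 mg of PLGA and 108 mg of PVP in the same 0.9 mL. Keep the bath, polymer grades, homogenizer setting and overnight evaporation as they are.

After freeze-drying and washing, use FTIR to make sure the larger PVP load has come out, and measure pores on several particles by SEM. Because these are carriers, seed some alongside your current batch and count cells per particle to see how much you have gained.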